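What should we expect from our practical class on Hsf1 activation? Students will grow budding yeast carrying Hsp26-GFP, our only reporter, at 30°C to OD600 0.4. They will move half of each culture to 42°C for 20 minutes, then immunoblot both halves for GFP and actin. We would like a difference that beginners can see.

High basal Hsp26 is a common worry, but it belongs to stationary phase, and your cultures will be exponential.

You are letting one output speak for a regulator, which can mislead when the stimulus differs from the one used to validate it, probably because different signals favor different promoters. Tagged Hsp26 can detect starvation yet miss peroxide, while synthetic HSE-lacZ can do the reverse. Labs differ on this, so anyone studying those stresses should check both types against each.

That problem requires a change of stress, however, and yours is heat alone, for which any of these reporters should suffice. Go ahead with the one strain. Have students normalize GFP to actin and divide heated by unheated, and expect a clear rise of severalfold or more.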